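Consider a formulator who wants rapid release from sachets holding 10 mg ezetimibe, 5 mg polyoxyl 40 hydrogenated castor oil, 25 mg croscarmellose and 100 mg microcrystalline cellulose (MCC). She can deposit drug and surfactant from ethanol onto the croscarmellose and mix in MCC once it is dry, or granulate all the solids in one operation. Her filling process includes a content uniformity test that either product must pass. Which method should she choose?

Uneven dosing is the customary fear when granules are mixed with a finer powder, but the uniformity test would catch it. The less visible difference is whether the main diluent is present as the dissolved material solidifies. A diluent added afterwards lies between the loaded particles. One added beforehand can become part of them, and may change the path by which their contents reach the water.

In these sachets, the single operation would incorporate four times as much MCC as swelling carrier. Ezetimibe granules made in this way can show matrix-like aggregates, although these have not been proved to delay release. The practical risk is that she obtains only about half the early dissolution that the same ingredients could give, a shortfall that additional surfactant may not repair. Routine screening could miss it, because a slow product can be highly soluble and largely amorphous.

She should therefore start with the first method. The solution, in minimal ethanol, is kneaded with croscarmellose, dried at 40 °C for a day and sieved to roughly 0.3–0.85 mm. Dry MCC follows, with a target Carr's index of about 20% or less. The choice is provisional, since drying with MCC can either hasten or delay release relative to a dry blend, and laboratories differ for reasons unknown. To confirm it, she should measure early dissolution in triplicate for both methods, at equal composition and sieve fraction, with a dry blend as the reference.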